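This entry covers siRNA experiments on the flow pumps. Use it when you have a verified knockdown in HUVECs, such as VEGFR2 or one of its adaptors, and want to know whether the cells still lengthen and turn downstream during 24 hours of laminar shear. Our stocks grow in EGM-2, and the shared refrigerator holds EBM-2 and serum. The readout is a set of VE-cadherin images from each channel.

1. Grow cells for 48 hours on fibronectin from 100,000 cells/cm² to establish a monolayer.
2. **Assign every siRNA to both M199 and EBM-2, each with 2% serum.** EBM-2 alone can conceal a requirement. VEGFR2 depletion leaves alignment and elongation intact there, yet suppresses both in M199, supplemented or not.
3. Change medium four hours beforehand, then apply 15 dyn/cm². Match donors so that only the base differs.
4. Include Tie-2 siRNA, because it impairs both responses in either base. Inspect for slight detachment in M199.
5. Fit ellipses to over 500 cells across at least five fields. Summarize major/minor ratio and separate parallel and perpendicular fractions by channel, since neighboring cells are not independent.
6. Test whether medium changes the knockdown effect before declaring anything dispensable. Phosphorylation is no shortcut, as shear activates VEGFR2 in EBM-2 too.
7. Add other shear levels if sensitivity might shift, because excess signaling can also spoil alignment.

Treat your first runs as a pilot, since this medium effect is unexplained and not widely replicated.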